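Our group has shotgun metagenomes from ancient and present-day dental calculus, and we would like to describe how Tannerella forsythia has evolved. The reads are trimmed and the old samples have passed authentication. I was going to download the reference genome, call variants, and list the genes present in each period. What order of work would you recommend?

Leave the reference until you know your species. First assemble and bin each metagenome de novo. Then cluster the good bins with ancient and modern genomes spanning *Tannerella* at 95% average nucleotide identity, and confirm the groups on a tree. Finally, call variants and compare genes separately for each species.

The order matters because *Candidatus* Tannerella abscondita frequently occurs in old calculus and maps well to its sister, *T. forsythia*. It lacks prtH and forsylisin, so pooling them makes two species look like one that grew more virulent.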